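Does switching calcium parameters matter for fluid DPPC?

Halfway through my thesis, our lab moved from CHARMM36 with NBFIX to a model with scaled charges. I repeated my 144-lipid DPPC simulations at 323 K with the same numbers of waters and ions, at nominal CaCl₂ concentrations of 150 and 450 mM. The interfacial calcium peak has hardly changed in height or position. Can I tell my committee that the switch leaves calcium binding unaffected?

You would risk calling two models equivalent when one binds much less calcium. An unchanged peak shows that ions reach the same depth. Under NBFIX, many of them keep their water shell there, because the added repulsion hinders direct attachment to phosphatidylcholine.

Ask instead, for every ion in every frame, whether any phosphate or ester carbonyl oxygen is closer than 0.325 nm across periodic boundaries. That distance should match the first dip in your Ca–O radial distribution functions. Total the ions that qualify, average over time and divide by 144.

Then replace the nominal 150 and 450 mM labels with measured bulk values, using 55.5 M × N(calcium)/N(water) in the middle of the water layer. Whichever model binds more will deplete that layer more. Show your committee bound calcium per lipid against these values, together with evidence that individual ions come and go repeatedly.

Expect the NBFIX points to lie lower for DPPC. If another chapter involves phosphatidylserine, extend the selection to its carboxylate oxygens and test both models, since that ordering is not guaranteed.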